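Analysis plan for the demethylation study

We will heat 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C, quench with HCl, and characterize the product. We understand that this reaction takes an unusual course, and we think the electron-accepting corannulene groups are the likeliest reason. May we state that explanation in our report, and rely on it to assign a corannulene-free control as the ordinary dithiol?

We will do neither. The corannulyl substrate does lose a sulfur, giving predominantly the dibenzothiophene, and we can say so plainly. Corannulene's role is unproven, however, as is the behavior of biaryls without it.

For both substrates, we will determine sulfur content by high-resolution mass spectrometry, since every candidate lacks the SMe resonance. Decreases of 28.031, 30.047 and 62.019 from the starting mass will indicate dithiol, disulfide and dibenzothiophene, respectively, with NMR of the isolated compounds guarding against fragment ions. We will assign each product from its own data and report it without claiming a cause.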